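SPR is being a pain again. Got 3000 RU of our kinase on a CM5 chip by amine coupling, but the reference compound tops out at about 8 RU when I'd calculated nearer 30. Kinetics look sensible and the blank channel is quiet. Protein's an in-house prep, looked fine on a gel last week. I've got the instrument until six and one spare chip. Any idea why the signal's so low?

Most likely only about a quarter of your immobilised kinase can bind. Amine coupling is hard on kinases, because the acidic coupling buffer can unfold them and lysines near the ATP site can react. Sensible kinetics suggest the surviving fraction is fine.

First check that 8 RU really is saturation, with an injection at 10 to 20 times KD and solvent correction if you're using DMSO.

Then try an unused flow cell, if you have one, before opening the spare chip. Couple a fresh aliquot with saturating reference compound present, provided it has no reactive amine, or with 1 mM ADP and 5 mM magnesium chloride. Use the highest pH that still preconcentrates, typically 5.5 to 6, and dilute the protein just before injection. Wash out the ligand, retest, and compare the percentage of theoretical Rmax.

If that improves, coupling was the problem. If not, try capture at neutral pH, using NTA for a His tag or streptavidin for biotinylated protein. Low activity there too points to the prep, since a gel won't reveal misfolding or the wrong phosphorylation state. Check that by gel filtration and an activity assay.

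If time runs short, a clean 8 RU is often enough to measure compounds of similar size, so use the current surface and inject the reference regularly to track decay.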